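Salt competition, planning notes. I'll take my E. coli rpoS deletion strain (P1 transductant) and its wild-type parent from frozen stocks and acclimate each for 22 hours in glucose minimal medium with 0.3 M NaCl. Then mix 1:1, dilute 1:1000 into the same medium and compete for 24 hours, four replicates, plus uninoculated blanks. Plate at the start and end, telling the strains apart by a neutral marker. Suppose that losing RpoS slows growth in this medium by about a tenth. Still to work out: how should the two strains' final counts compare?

The wild type should finish about twice as numerous as the mutant, making up roughly two thirds of the colonies.

The mixture regrows 1000-fold before glucose runs out, which is about ten doublings. At nine tenths of the wild-type rate, the mutant manages about 9.4 doublings while the parent manages 10.4. That is roughly 660-fold against 1,350-fold growth, a gap of one doubling. The mutant cannot catch up afterwards, because the shared glucose is gone.

Could a stray mutation from strain construction distort this? It would need a fitness effect of several percent to shift the ratio much. P1 transfers at most about 2% of the chromosome, and the few growth steps involved are unlikely to introduce a change that large, so the prediction stands.

I'll divide each final mutant-to-wild-type ratio by its measured starting ratio and expect about 0.5 across the four replicates. A few hundred colonies per sample will resolve that comfortably, and the blanks should stay clear.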